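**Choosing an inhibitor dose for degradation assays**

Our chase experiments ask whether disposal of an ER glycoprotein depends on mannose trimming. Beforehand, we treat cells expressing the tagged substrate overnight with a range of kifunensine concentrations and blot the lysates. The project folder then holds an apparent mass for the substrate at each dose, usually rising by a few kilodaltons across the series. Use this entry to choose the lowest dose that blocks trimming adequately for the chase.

Base the dose on the part of the shift that disappears when N-glycans are removed. The total shift may include a polypeptide change, which could mislead both your dose choice and your reading of the chase.

1. Look up how efficiently the substrate loses its signal sequence, and use a C-terminal tag to see both forms. Retaining that sequence adds about 2–4 kDa, while fifteen extra mannoses add about 2.4 kDa, so size cannot distinguish them.

2. Denature the vehicle and treated lysates, and incubate each with and without PNGase F. Run each comparison on one gel with the digests adjacent. This is the decisive step, so verify complete digestion, since leftover glycans could preserve a gap.

3. At each dose, calculate the approximate glycan shift as the undigested gap minus the digested gap. Choose the lowest dose at which this value levels off, preferably with no residual gap.

4. Investigate any residual gap, because a retained signal anchor could mean that your chase compares soluble protein with membrane-bound protein. Hold microsomes in 0.1 M sodium carbonate, pH 11.5, on ice for 30 minutes, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should pellet. Anchoring predicts a greater pelleted share of substrate after treatment.

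5. Test solubility separately in 1% Triton X-100, because aggregates also sediment. Seek N-terminal mass spectrometry evidence before recording signal retention as fact.

6. Attach the outcome to the chase results. Describe undigested shifts only as slower migration, and persistent shifts as not explained by mannose alone.

This precaution comes from EDEM1, which, when overexpressed, can remain shifted after deglycosylation following long, high-dose treatment. Delayed signal cleavage is only a candidate cause. The effect may not extend to brief treatments or endogenous proteins, and mannose remains the leading explanation for efficiently cleaved substrates.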